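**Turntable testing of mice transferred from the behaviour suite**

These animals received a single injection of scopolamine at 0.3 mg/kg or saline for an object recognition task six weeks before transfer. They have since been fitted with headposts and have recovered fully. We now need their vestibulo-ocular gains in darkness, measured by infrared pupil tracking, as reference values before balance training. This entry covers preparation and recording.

Pupil size is set by a muscarinic sphincter working against an adrenergic dilator. While scopolamine is blocking the sphincter's receptors, pilocarpine can fall short, and brimonidine/timolol is added in all groups to weaken the dilator. These mice had their only dose six weeks before transfer, so it has long since cleared and the ordinary preparation applies.

1. Apply the lab's usual pilocarpine drop to the recorded eye of every mouse. The receptors are available, and adding brimonidine/timolol would bring a needless risk of sedation and a slowed heart.
2. Wick away the surplus to limit systemic absorption.
3. Wait for constriction, then confirm with the lights off that the whole pupil edge is visible, since the tracker depends on that outline.
4. Note the diameter and calibrate for it, because pupil size affects the conversion from image position to eye angle.
5. Oscillate the table and divide eye amplitude by table amplitude to obtain gain. Keep the same schedule for all animals, as gain can slip slightly with repeated testing.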